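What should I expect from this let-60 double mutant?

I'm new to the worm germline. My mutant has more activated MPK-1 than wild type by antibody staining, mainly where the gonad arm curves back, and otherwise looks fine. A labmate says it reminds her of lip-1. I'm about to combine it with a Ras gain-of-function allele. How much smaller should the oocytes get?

Most people read extra staining as extra signaling and predict smaller oocytes, but that can be backwards. Worms lacking rskn-1 have your pattern, and their mutation suppresses Ras while enhancing weak mpk-1. The Ras size defect is tied to early pachytene activation; loop signal is insufficient.

Score those regions separately in marked gonads stained together. Then build both doubles and compare them with the singles at 20 and 25 °C. Losing an inhibitor should worsen Ras and rescue mpk-1. Resembling lip-1 settles nothing: its direction varies between labs, so it too needs testing by region and output.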